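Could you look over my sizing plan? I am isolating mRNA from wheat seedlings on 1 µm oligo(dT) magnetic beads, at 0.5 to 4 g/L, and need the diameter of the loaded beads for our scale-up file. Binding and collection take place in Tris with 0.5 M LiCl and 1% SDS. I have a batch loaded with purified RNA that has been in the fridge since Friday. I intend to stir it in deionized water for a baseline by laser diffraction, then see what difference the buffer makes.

Take your baseline in the binding buffer. Salt screening suggests that water should keep charged beads apart, but RNA-loaded beads can agglomerate there within minutes despite vigorous stirring. Expect roughly 3–6 µm, rising with concentration, against about 1.1 µm in your buffer. RNA probably links the beads while SDS protects them. That explanation is inferred, and the evidence covers one bead type, so check yours as follows.

1. Calibrate a probe sonicator from the warming of water, using P/V = ρ·cp·ΔT/Δt, where ρ is density and cp is specific heat capacity. A rise of about 0.7 K per minute corresponds to 50 kW/m³.
2. Suspend the loaded beads in binding buffer at 4 g/L, since trouble appears fastest at the highest concentration. Do not substitute plain carboxyl beads, which stay single even in water.
3. Before each run, sonicate 0.4 L for one minute at about 50 kW/m³. Friday's batch needs this, because a few refrigerated days can produce 5–10 µm clusters even in lysis buffer. Frozen or dried beads also need redispersing. For freeze-dried ones, use ten seconds at about 1,350 kW/m³ in 15 mL.
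4. Measure the volume median immediately and every five minutes while stirring, making any dilutions in the same buffer. Confirm single beads by microscopy.
5. Continue sizing the feed during any separator runs. Clusters lower turbidity and are captured more easily, which distorts breakthrough curves. If size drifts, sonicate again or model the measured distribution.
6. Check binding capacity and RNA integrity after sonication. Capacity should survive the milder treatment, but the effects of stronger treatment and drying are unknown, as is any damage to bound RNA.
7. Repeat with real seedling lysate and your dilute wash and elution buffers. The dilute buffers may act more like water. If the cause matters, include unloaded beads and SDS-free buffer.

Base the scale-up on the verified single-bead diameter.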